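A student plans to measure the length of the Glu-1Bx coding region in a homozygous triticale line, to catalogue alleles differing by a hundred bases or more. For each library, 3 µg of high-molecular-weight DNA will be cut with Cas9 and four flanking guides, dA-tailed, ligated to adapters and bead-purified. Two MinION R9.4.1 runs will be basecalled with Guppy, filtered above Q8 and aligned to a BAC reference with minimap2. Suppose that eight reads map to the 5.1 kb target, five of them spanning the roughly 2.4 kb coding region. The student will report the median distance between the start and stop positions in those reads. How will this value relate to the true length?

Cas9 enrichment sequences native DNA without PCR, so each spanning read is a separate measurement of an original genomic molecule. Because the line is homozygous, all five should represent the same allele. Reads covering both the start and stop codons contain the whole repetitive central domain, so its length can be counted directly in each read without assembly.

With only five error-prone reads, could false insertions or deletions make the gene look like a different allele? R9.4.1 reads have roughly 5 to 10% error, but this consists mostly of substitutions and indels of one or a few bases. Substitutions leave the length unchanged, and insertions and deletions partly cancel. Deletions usually predominate, leaving a net shortfall of roughly 1 to 2%, or about 25 to 50 bases over 2.4 kb. That is below the differences being catalogued, and it pushes similar alleles in the same direction.

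A large artefact could occur in an occasional read, but to move the median by a hundred bases, three of the five reads would have to be wrong by that much in the same direction. That is unlikely for independent molecules. Minimap2 may also place a gap ambiguously among the repeats, but moving a gap does not change how many bases the read contains between the start and stop codons, which are anchored by non-repetitive sequence.

**The median will be a good estimate of the true length, about 2.4 kb, and will probably fall short by a few tens of bases at most. That is accurate enough to catalogue alleles differing by a hundred bases or more.**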